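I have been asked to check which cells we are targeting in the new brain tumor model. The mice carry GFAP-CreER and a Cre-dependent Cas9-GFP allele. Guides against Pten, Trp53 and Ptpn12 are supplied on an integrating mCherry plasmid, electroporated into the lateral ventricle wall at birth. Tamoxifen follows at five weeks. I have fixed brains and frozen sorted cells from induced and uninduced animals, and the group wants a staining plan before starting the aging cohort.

This driver and these genes make me think about skin. GFAP-CreER can recombine in a few skin endothelial cells. With inherited floxed alleles, that can be enough for angiosarcoma in almost every triple mutant, although Pten/Trp53 mutants show no skin vessel lesions. That knowledge comes from a single line, but in a floxed cross I would check ours by staining CD31 and searching vessels for rare labeled cells.

Our mice, however, inherit intact, unfloxed tumor suppressors. A cell loses them only if it has both Cas9 and the guides, and the guides went into the ventricle wall. A skin endothelial cell might turn green after tamoxifen, but it has nothing to direct Cas9 to those genes. A skin vessel survey would not change our plan, so I will use the usual neural panel.

1. I will section through the electroporated region and out to the olfactory bulb, since progeny of the targeted cells migrate.
2. I will locate cells with both GFP and mCherry, because these have everything needed for editing. The opposite hemisphere will help me set the mCherry background.
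3. I will stain adjacent sections for GFAP, SOX2, OLIG2 and NeuN, using position and shape along with the markers to assign cell types.
4. I will count each type as a fraction of double-labeled cells in confocal stacks, taking several sections per brain and reporting each mouse separately.
5. I will score the uninduced brains in the same way to measure recombination without tamoxifen.
6. I will sequence the three target sites in the sorted cells, since fluorescence does not prove gene disruption.

If the targeted cells are the expected progenitors and their descendants, and the edits are present, the cohort can start with our normal neurological and welfare checks.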